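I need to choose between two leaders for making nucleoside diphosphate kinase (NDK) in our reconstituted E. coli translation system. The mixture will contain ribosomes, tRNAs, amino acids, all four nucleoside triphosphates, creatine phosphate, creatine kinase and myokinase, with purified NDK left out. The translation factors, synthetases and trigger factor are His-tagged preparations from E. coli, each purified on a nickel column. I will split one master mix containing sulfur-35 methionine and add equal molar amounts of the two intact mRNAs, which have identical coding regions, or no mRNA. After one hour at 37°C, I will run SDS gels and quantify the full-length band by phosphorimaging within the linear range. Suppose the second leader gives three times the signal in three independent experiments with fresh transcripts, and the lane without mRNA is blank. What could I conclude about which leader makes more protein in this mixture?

The two reactions share a master mix and receive equal molar amounts of intact mRNA, so neither starts with an advantage in reagents. Identical coding regions give the products the same methionine content, and within the linear range three times the signal means three times the labelled protein. The blank lane excludes a band made without added message, while agreement across fresh transcripts makes one bad RNA preparation an unlikely explanation.

Leaving out purified NDK does not guarantee that the mixture has none. Proteins taken from E. coli through a single nickel column can carry host enzymes, and a trace of such an active kinase could support GTP regeneration. But that NDK would be unlabelled and equally present in both tubes. It cannot add to my band, and since I am making no claim that translation runs without NDK, its presence would simply be a property of this mixture.

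The newly made enzyme deserves more thought. Translation consumes GTP, and NDK restores it from GDP using the ATP that creatine kinase replenishes. If GTP regeneration is limiting, a leader that produces active NDK sooner will improve its own energy supply, and a modest early lead could grow to threefold within the hour. Could that give me the wrong winner? Both messages encode the same enzyme, so the benefit goes to whichever has already made more, and the extra protein is real. Feedback could change the size of the gap, as could differences in mRNA survival, so I cannot read the ratio as one of initiation rates or carry it over to another gene. My choice, however, rests only on how much NDK accumulates here, which is what the gel measures.

I would conclude, with good confidence, that the second leader makes about three times as much full-length NDK in this mixture after one hour at 37°C. I would run the comparison as designed and, given that result, use the second leader without further controls.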